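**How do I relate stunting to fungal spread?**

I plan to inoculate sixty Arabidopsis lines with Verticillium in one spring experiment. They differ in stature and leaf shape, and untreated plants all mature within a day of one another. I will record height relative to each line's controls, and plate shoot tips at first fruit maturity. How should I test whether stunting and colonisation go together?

**Best answer**

Inherited shortness is the obvious worry, but dividing by each line's controls handles it.

Comparing scores across genotypes can mislead when another trait varies and feeds into them. Similarly, scores for excitatory links between neurons flatter pairs in which firing merely predicts silence. With Verticillium, slow Arabidopsis families can be both more stunted and less colonised. That probably explains why healthy-looking ones tend to hold more fungus, even when the traits map separately.

This route requires differences in development time, and your lines mature together. So use the ordinary analysis. Plot each line's relative height against its percentage of colonised tips, calculate the correlation, and bootstrap lines for an interval. Report that as the association under your spring conditions, with no adjustment for maturity.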